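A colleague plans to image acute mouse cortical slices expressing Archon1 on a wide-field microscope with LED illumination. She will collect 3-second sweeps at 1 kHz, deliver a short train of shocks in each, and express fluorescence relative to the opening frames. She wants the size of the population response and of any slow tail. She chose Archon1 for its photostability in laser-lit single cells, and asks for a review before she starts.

The plan needs a drift correction. Stability under a laser may not carry over, and in at least one rig like hers, Archon1 recordings lose 4–5% in 3 seconds, about twice a typical response. She should record two sweeps without shocks, matching the field, light and duration, and divide every sweep by its starting brightness. Subtracting the first from the stimulated sweep corrects it, and subtracting it from the second estimates the remaining error. She should add both sweeps, and report a tail only if it far exceeds that error or an electrode confirms it.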